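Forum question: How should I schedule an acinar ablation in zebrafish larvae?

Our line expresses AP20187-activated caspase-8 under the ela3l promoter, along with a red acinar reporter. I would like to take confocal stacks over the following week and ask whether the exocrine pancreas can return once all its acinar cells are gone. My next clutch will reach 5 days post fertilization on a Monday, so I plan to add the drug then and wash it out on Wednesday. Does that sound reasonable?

Best answer: How much acinar tissue survives in this line depends on the age at treatment. Dosing from day 5 to day 7 spares about a twentieth of it, and dividing acinar cells soon reappear. The identical dose from day 7 to day 9 leaves virtually none. With your Monday start, any new tissue could simply have grown from the leftovers, so your stacks would not answer your question. Move everything back two days. Add 5 µM AP20187 on Wednesday, at day 7, and wash it out on Friday, at day 9.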